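An immunologist who injects anti-Ly6G antibody naturally assumes that whatever changes next is down to lost neutrophils. But in allergically inflamed lungs, many eosinophils carry Ly6G too. They can also disappear, probably through direct depletion. Take a selective tool beyond where it was vetted, and you may charge two populations' effects to one.

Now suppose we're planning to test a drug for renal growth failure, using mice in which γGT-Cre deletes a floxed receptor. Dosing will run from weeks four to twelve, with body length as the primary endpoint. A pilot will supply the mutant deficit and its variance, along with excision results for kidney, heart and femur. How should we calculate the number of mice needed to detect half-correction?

Before you reach for the formula, ask whose deficit you're halving. Our driver is the antibody, the kidney is the neutrophil, and the backbone, which nobody has sampled, may be the eosinophil. If some shortening comes from vertebrae malformed before birth, a drug acting on the kidney is unlikely to recover it. You'd overestimate the achievable benefit, use too few mice, and perhaps discard a good drug.

And γGT-Cre can indeed recombine in spine while the femur tests negative. That probably produces deformities, though we have evidence for only one gene. So build the check into your pilot. Test lumbosacral spine separately in several mice, including any deformed ones. Score tails from birth, radiograph all spines, and tabulate malformations by genotype. If the spine is positive, treat body length as potentially confounded, and calculate your group size from the deficit and variance in excision-negative femur length, with minerals and hormones to support a systemic cause.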